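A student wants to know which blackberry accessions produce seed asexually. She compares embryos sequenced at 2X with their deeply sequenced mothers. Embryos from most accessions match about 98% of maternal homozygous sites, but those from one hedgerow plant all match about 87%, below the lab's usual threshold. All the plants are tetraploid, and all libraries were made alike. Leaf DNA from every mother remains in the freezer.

Run one to three 2X libraries of each mother's leaf DNA before classifying these embryos.

1. Why isn't the usual threshold enough? Some genotypes mismatch themselves enough to imitate paternal alleles, despite shared ploidy, coverage and chemistry.

2. Could she downsample the deep reads instead? No. That reuses one library and misses disagreement between preparations.

3. How should she read the replicates? She should score them like embryos and plot them by mother. If the hedgerow replicates also sit near 87%, that family shows no evidence of foreign alleles and needs its own threshold. If they sit near 98%, the usual threshold applies.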